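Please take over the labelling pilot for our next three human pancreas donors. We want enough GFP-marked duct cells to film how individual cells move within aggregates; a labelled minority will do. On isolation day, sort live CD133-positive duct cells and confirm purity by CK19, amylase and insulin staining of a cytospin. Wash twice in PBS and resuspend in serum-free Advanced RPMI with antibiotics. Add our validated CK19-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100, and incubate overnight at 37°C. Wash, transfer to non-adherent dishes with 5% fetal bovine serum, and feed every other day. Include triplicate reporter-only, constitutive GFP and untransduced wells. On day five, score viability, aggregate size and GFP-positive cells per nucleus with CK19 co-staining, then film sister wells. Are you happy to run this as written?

The first thing to size up is whether enough cells will receive both viruses. A multiplicity of 100 overstates productive entry into primary duct cells, particularly if it refers to particles. As a rough illustration, though, if each vector reaches 30% of cells independently, about 9% get both. Even if only half of those recombine, a 200-cell aggregate would contain around nine green cells, which suits tracking. Much higher efficiency could make neighbours hard to distinguish, but your day-five count will reveal that.

Timing also looks comfortable. Adenovirus enters within hours, while Cre expression, recombination and GFP accumulation should take roughly two to three days. The vector remains episomal and is diluted by division, but adult duct cells in suspension without added mitogens should divide little in five days. Signal is therefore unlikely to fade before filming.

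I considered whether something in the preparation could disable the virus first. Acinar proteases and residual donor antibodies would be concerns in a crude digest, but sorting and two washes should leave very little of either, and serum arrives only after transduction. Acinar cells can also switch on CK19 in culture and masquerade as labelled ducts. Sorting on isolation day and checking amylase on the cytospin addresses that before their identity drifts.

The largest remaining risk is that dispersed cells die faster than they aggregate, especially under viral load. However, Advanced RPMI supplies insulin, transferrin and albumin, and the serum-free period lasts only one night. Viability and aggregate size in untransduced wells will help separate culture stress from viral toxicity. Reporter-only wells will expose leaky GFP, while constitutive GFP will distinguish poor entry from weak recombination. These are the uncertainties the pilot is built to measure.

Yes, I am happy to run it as written. I am fairly confident it will give a usable labelled population, although yield may vary between donors, and none of these risks justifies changing the protocol beforehand.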